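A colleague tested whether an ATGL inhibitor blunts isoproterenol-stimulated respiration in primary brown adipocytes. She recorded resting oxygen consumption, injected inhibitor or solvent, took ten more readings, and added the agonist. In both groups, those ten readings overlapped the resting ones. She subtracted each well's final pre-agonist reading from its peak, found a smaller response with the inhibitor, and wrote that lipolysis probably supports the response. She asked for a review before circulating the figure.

Start by comparing respiration before the inhibitor with respiration just before the agonist, because this decides whether her subtraction is safe. Some drugs raise resting oxygen consumption on their own, as thapsigargin can in adipocytes. The step up to an unchanged peak then looks smaller, and the analysis reports inhibition where stimulated respiration has not fallen. Such data have to be measured from the pre-drug baseline.

Her recordings show no such shift. The ten readings after injection overlap the resting ones, so subtracting either level gives the same response. Her calculation can stand, and she has no reason to repeat the run with a different layout.

She should express the effect as 1 − (mean rise with inhibitor / mean rise with solvent), using the rises she already has. The figure should include the full time course so that readers can see the steady baseline. Subject to the routine check that the compound is not toxic at this dose, her conclusion that lipolysis probably supports the response is reasonable.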